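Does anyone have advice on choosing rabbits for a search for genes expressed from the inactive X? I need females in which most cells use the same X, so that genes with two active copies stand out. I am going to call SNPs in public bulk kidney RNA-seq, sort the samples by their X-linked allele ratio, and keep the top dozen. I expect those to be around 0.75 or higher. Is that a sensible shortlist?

What stands out is that you are selecting the most extreme public samples on the X alone. In pigs, rats and several other mammals, a few such samples are uneven on autosomes too, so their X ratios don't tell you how many cells use one X. That is a reason to check rabbits, especially as your sorting could concentrate any affected samples in the top dozen.

Before ranking, run every sample's two autosomes closest in size to the X through exactly your X workflow. Correct mapping bias, require ten reads from each allele, use the deepest SNP per gene, and drop sites whose average reference fraction falls outside 0.40–0.60. Fold each fraction with x = max(r, 1 − r). Then, given at least ten SNPs, get the maximum-likelihood μ (0.5 to 1) from Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

A reasonable line is 0.60, though if most rabbits cross it you should recheck coverage, calls and the line itself. Drop any sample that reaches it on either autosome, however attractive its X looks, and pick your dozen from what remains.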